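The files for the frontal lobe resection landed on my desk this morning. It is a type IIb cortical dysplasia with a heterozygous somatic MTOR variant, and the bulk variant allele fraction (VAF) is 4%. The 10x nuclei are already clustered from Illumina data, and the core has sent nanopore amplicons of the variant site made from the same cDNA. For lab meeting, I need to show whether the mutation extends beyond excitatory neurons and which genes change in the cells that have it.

I could match cell barcodes, take consensuses and color the clusters, but that can produce implausibly many mutants and implicate the wrong lineages. Chimeras and misread tags might be responsible, although that is untested. What I most need is separate evidence that each molecule existed.

1. I'll extract every barcode and UMI pair assigned to MTOR in the Illumina data for retained nuclei.

2. I'll make two sets of nanopore reads covering the site. Permissive reads need a matching barcode, and strict reads must match an extracted pair. I accept losing real molecules that Illumina missed.

3. Separately for each set, I'll form UMI consensuses weighted by base quality and pass them to a Bayesian genotyper. Even permissively, I may genotype only a fifth of nuclei. Reference-only nuclei will include carriers, since n molecules miss a balanced mutant allele with probability 0.5^n.

4. I'll compare both mutant fractions with 2 × VAF × mean(1 − 0.5^n), which puts me between 4% and 8%. Sampling and capture could move that somewhat. A severalfold excess, or mutants among independently verified negative cells, means tightening read and UMI support and rechecking.

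5. I'll examine endothelial cells and microglia, which I'd expect to be negative if the mutation arose after the germ layers separated. However, labs disagree about microglia. If mutant ones survive strict calling, I'll request DNA genotyping before filtering them, ideally in single nuclei because sorted fractions can be impure.

6. My slide naming carrier types will use strict calls only. Types with few genotypes will be labeled unresolved.

7. Within those carriers, I'll use permissive calls for power when comparing mutant and reference-only expression, and check the directions against strict calls.

I should mention that this approach has thin validation and no universal thresholds. Strict calls could look tidier partly by being fewer, so I'll propose joint DNA and RNA profiling for the key findings.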